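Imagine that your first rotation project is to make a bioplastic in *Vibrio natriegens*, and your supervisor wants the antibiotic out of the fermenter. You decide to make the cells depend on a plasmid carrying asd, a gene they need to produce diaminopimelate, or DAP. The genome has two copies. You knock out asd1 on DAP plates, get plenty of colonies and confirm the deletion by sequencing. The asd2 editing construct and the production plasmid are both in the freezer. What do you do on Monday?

A knockout plate shows you only the cells that survived the edit. Last week's cells survived because asd2 was still working, so they tell you nothing about whether the DAP in the plate did any good. In *E. coli*, it would rescue a complete knockout. In *V. natriegens*, it seems not to, perhaps because it cannot get in. Take away the last gene and you should expect the very cells you want to die, however rich the agar and whichever editing tool you use.

So on Monday, you transform in the complementing plasmid. The deletion comes afterwards. If you remember one thing, remember that order.

Look at the plasmid map before you start. You want constitutive expression, and asd1 is a good choice because it can support growth alone. You want an origin and a temporary marker that can coexist with the editing plasmid. You also want the guide target and homology arms absent, or your editor may attack the spare copy.

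Now delete asd2 on ordinary medium with added salt, keeping selection on both plasmids. Beside it, try the same edit in an empty-vector strain on DAP. Why bother? Because if only the complemented cells give mutants, you know the editor works, and suspicion falls on the feeding.

How will you recognise a mutant? It will grow happily without DAP, so patching is useless. Amplify from outside the arms, sequence, and make sure both chromosomal copies are gone. Then cure the editor, withdraw antibiotics and follow plasmid retention for as many generations as your fermentation takes. If you used a temporary helper, bring in its successor before removing it.

I should add that this advice is inferred from failed constructions in one strain, without uptake measurements, and the remedy is borrowed from general essential-gene practice. You can test rescue yourselves by turning off a tightly controlled copy in the mutant and varying DAP, with lysine, threonine and methionine provided.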